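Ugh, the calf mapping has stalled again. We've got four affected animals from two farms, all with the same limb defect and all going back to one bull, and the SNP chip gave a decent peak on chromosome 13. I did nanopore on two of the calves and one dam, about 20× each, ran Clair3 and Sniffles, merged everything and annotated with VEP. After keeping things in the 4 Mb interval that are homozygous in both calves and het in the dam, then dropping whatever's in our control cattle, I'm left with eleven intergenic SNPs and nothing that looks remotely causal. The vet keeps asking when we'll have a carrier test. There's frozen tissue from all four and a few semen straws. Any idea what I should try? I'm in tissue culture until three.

My best bet is that the causal variant was lost in calling, merging or filtering, most likely a structural variant. At 20×, Sniffles can call a homozygous insertion het, or place it differently in each calf so that the calls never merge. Its coverage filter can also discard real deletions and duplications over 50 kb, and a miss in the dam alone would fail your filter.

After three, open the three BAMs in IGV alongside the unmerged calls, starting with limb development genes. Look for clipped reads, insertions and coverage changes shared by both calves and about half the dam's reads. Plot binned depth across the interval and a few megabases either side too, since large events are easy to overlook up close. If nothing shows, assemble the interval with Flye and compare it with the reference.

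Next, relax the filters. Your controls may include carriers, so exclude only variants homozygous in healthy animals, and keep missing or low-quality genotypes, especially indels. Also check that the chip and reads use the same assembly, and that all four calves share one homozygous haplotype across the interval.

If the eleven SNPs are still all you have, rank them by conservation and overlap with human or mouse limb enhancers, since limb defects can be regulatory. Genotype the best in all four calves, the straws and unaffected relatives.

The vet needn't wait for the mutation. Once checked in obligate carriers and unaffected relatives, two or three of those SNPs, or the chip haplotype, should give you a provisional linked carrier test for this bull's descendants.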